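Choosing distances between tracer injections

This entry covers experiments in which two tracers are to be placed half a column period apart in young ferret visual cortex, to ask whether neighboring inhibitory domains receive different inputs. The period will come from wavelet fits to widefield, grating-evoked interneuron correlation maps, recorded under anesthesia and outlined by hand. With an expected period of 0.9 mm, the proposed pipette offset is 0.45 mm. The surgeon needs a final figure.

An outlined correlation map yields a fitted period of about 0.9 mm even when all its pixels are equal. Halving that number could give an offset unrelated to any domains.

1. Filter broadly, passing about 0.05–3.2 mm, because a tight passband can introduce false repeats.
2. Look for repeating patches and graph correlation against distance. A nearly straight decline indicates widespread correlation, which supplies no injection targets.
3. Replace everything inside each animal's outline with a constant and fit it with unchanged settings. This is the essential step, as it reveals the period obtained without domains. Confirm that mean subtraction has not erased this control.
4. Compare measured and control periods with a paired test across animals, because each outline needs its own baseline. Record both and the confidence interval of their difference.
5. Apply doubtful outlines to clearly modular maps. If their spacing survives, those outlines can reveal equally strong columns.

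Around eye opening, expect evoked interneuron maps to match the control. Domains may still exist, and spontaneous activity can look modular when evoked activity does not. Give the surgeon an offset only once you have patchy maps whose period departs from the control.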